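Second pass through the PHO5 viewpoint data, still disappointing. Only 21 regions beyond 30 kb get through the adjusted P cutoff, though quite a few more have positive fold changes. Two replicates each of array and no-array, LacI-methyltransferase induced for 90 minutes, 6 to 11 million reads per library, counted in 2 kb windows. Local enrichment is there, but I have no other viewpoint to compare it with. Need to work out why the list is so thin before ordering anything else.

My best bet is that I'm short of statistical power, made worse by the windows. Distal contacts give small methylation increases, mostly in nucleosome-depleted regions, and I'm diluting them across roughly 6,000 windows with two replicates per condition. The libraries average about 1,000 to 1,800 reads per window before filtering, so replicate variation is a likelier limit than depth, unless duplication is high. Positive fold changes alone prove little, since about half would be positive by chance.

The quickest check is to recount per nucleosome-depleted region, drop those with few reads or methylation sites, and leave the local peak out of normalisation. Then I'll plot enrichment for two independent array/control pairs against each other, excluding the viewpoint's surroundings. Agreement beyond the 21 hits, with an excess of small raw P values, would suggest real signal below the cutoff. If one library is the outlier, I'll check its complexity and digestion first.

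Next is placement. An array within about 3 kb of a nuclear pore attachment site can give good local enrichment but several-fold fewer distant contacts, probably because anchored chromatin moves less. I'll look for the nearest Mlp1 peak on either side in published tracks.

Background from untethered enzyme could also flatten the contrast. I can run a methylation-sensitive digest and qPCR on leftover DNA, comparing a site beside the array with a few distant ones. Heavy distant methylation, including in the controls, would call for lower expression, with about two hours for contacts to accumulate marks.

The list could also be about right, since I have no second viewpoint to judge by. Low background, tight replicates, no nearby pore site and little gain from recounting would point that way. I'll check that my hits aren't simply repeats or accessibility artefacts, and compare with a virtual 4C from published yeast Hi-C, though that often misses such contacts.

No orders until that's done. Weak but consistent signal means two more replicates per condition, and high background means fixing induction first. If the list stays thin and the array is beside a pore site, I'll test placement with one about 7 to 9 kb from the nearest peak. If it stays ambiguous, I'll build a viewpoint beside a centromere, where the other centromeres provide known positives.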